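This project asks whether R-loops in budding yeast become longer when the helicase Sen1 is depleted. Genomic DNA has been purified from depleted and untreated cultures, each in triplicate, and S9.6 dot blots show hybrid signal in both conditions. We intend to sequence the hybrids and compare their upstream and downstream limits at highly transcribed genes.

Fragmentation. Length comparisons require cuts that follow the structure, since a hybrid could grow within a restriction fragment without changing the fragment recovered. Samples will receive mung bean nuclease, 5 U per 100 µl, overnight at 37 °C. This digests the displaced strand and severs the junctions while leaving hybrids recoverable. S1 will not be accepted as a replacement, because its misplaced edges and poorer strand-specific maps would compromise the lengths being compared.

Pilot. The dose comes from plant DNA and TaKaRa enzyme. We will bracket it on yeast DNA, select the amount that tightens edges while retaining known peaks, and hold dose and DNA load constant thereafter.

Libraries. Phenol-chloroform cleanup will be followed by shearing to about 250 bp, S9.6 capture and single-stranded library preparation. RNase H-treated aliquots must lose signal, and restriction-digested aliquots should confirm loci and strands.

Outcome. For each replicate, length will be the distance between the read-start pileups flanking a peak. Differences between conditions will describe population averages and cannot give the lengths of individual molecules.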